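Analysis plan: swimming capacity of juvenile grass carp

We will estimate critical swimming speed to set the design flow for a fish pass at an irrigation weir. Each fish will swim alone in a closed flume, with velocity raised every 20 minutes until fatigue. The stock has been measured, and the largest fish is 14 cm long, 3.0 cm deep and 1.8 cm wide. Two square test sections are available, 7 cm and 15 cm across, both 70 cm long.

We will use the 15 cm section. The fish's cross-section, π × depth × width / 4, is 4.2 cm², which blocks about 2% of it. The smaller section gives nearly 9%. Although that meets the conventional 10% limit, it could depress critical speed by a fifth or more, even with the tail clearing the walls. The standard solid-blocking correction would leave most of that loss in place. Any substitute section must stay below 5%. That ceiling is an untested precaution, so we would first check the substitute against the 15 cm section using size-matched fish.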